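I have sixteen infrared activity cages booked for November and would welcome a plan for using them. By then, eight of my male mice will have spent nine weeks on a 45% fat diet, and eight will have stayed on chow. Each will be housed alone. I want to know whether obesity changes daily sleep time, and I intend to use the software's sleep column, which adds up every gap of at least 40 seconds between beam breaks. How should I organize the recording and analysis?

A quick comparison of that column would invite the mistaken conclusion that matching totals mean matching sleep. By EEG, male mice made obese on this kind of diet sleep about one to two hours more per day than lean mice. Scoring gaps between beam breaks fails to recover that excess, even when the counts clearly show less movement. The 40-second rule is validated in healthy lean mice, and changing it to 20, 30 or 50 seconds does not rescue the obese comparison. Wider bodies may trip beams with smaller movements, but the cause is unsettled.

Your most important change is to book EEG/EMG recording.

1. Arrange electrode implantation for both diet groups, early enough for the mice to recover and get used to the equipment before week nine.
2. House the chow controls exactly as you house the obese mice, so that cage conditions do not become part of the diet comparison.
3. Keep weighing the animals. Bench experience suggests that tethered mice gain poorly on high-fat food in sparse beam cages, so I would record EEG in ordinary home cages.
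4. Score sleep from the EEG and muscle signals, which distinguish a sleeping mouse from one sitting awake. Calculate minutes of sleep per 24 hours for each animal and compare the groups.
5. For the activity session, allow a week of acclimation to single housing, then collect three days of beam breaks in 10-second bins.
6. Sum those counts per two hours, per light and dark phase, and per 24 hours. Expect the obese group's lower activity to appear in the dark phase.

Keep the November booking for your locomotor activity figure, drop the software's sleep column, and answer the sleep question with EEG/EMG from both groups.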